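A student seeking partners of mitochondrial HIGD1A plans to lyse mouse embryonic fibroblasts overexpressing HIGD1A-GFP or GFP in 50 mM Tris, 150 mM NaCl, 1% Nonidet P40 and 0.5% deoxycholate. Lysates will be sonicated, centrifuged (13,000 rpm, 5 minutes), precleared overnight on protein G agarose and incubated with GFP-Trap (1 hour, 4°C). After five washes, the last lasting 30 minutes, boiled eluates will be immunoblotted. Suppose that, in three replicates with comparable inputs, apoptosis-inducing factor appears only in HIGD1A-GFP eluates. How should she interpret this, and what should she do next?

The negative GFP control argues against apoptosis-inducing factor (AIF) binding the tag or beads, and comparable inputs exclude a difference in abundance. Could AIF simply be riding on pieces of mitochondrial membrane? That would require membranes to survive sonication and a night in 1% Nonidet P40 with 0.5% deoxycholate. These conditions solubilise mitochondrial membranes well, so that explanation is unlikely.

She should conclude that AIF reproducibly associates with overexpressed HIGD1A-GFP, either directly or within a complex, and is a good candidate partner. Her next step is to immunoprecipitate endogenous AIF from untransfected fibroblasts, alongside an IgG control, and blot for HIGD1A to confirm the association at native levels.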